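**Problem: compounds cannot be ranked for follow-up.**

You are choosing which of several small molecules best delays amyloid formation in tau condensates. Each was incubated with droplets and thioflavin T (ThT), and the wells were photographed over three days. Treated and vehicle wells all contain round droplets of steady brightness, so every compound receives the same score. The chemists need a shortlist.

Droplets can keep their shape and ThT brightness while a sample forms amyloid, so identical pictures may conceal very different rates.

Rerun the plate, reading whole-well fluorescence from mixing, and subtract each compound's dye blank. For each rising curve, find the time halfway up from baseline to plateau. Rank compounds by how much they lengthen this half-time relative to vehicle, listing flat curves as no conversion detected. Use electron microscopy to confirm new fibrils in vehicle wells and to check apparent hits, since compounds can quench or displace ThT.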